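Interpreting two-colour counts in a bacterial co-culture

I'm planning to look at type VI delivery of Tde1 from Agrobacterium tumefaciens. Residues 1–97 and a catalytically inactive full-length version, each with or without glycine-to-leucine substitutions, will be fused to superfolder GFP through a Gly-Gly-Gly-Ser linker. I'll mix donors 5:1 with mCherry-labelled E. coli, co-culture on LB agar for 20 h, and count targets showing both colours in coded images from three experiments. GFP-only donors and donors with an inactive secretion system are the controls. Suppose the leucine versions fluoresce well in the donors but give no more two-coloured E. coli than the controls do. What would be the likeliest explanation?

Good fluorescence in the donors shows that the leucine fusions are made and their GFP folds, so poor expression is an unlikely cause. Your controls set the background from overlapping cells and transfer unrelated to secretion, and matching them means there was no detectable delivery.

Could the folded GFP simply be too bulky to export? Type VI systems fire folded proteins, and each unsubstituted fusion carries exactly the same tag and linker as its leucine partner. A block caused by GFP would leave both at background. As long as the unsubstituted versions give two-coloured targets, which your counts will already show, the tag cannot account for the difference.

Glycines let helices pack closely, and bulky leucines disrupt that packing. Seeing the same defect with residues 1–97 and the inactive full-length protein places it in the N-terminus, independently of nuclease activity, although imaging does not separate export from entry. The likeliest explanation is that the substitutions disrupt the N-terminal glycine zipper that Tde1 needs for delivery into E. coli.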